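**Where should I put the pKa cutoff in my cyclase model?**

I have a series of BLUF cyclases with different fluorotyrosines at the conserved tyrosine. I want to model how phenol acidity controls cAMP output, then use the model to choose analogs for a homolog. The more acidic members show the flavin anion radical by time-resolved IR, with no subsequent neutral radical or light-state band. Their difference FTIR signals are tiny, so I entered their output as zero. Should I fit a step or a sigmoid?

Replace those zeros with measured rates before fitting either curve. If one of them is a functioning enzyme, your cutoff will be in the wrong place.

Time-resolved IR tells you what one excitation achieves. Under steady light, occupancy is roughly f = ΦσI/(ΦσI + 1/τ), where Φ is quantum yield, σ is absorption cross-section, I is photon flux and τ is lit-state lifetime. When τ is seconds, a yield below your noise can still matter. The FTIR seems like confirmation, but it scales with f(light) − f(dark), so it also shrinks if protein starts out lit-like. Nearly normal catalytic efficiency is compatible with both observations.

To rebuild the output column, do the following.

1. Compare each variant's visible absorption in the dark and during prolonged illumination. Treat even a partial red shift as a sign of possible activity.
2. Most importantly, assay every member under continuous light, shifted or not. You can couple pyrophosphate release to NADH oxidation and follow 340 nm.
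3. Measure absolute dark rates against wild type. A raised baseline suggests pre-activation and makes fold activation a poor stand-in for output.
4. Titrate ATP and fit v = kcat[E][S]/(KM + [S]). Keep both constants and their ratio, because preserved efficiency can conceal reduced turnover.
5. Confirm the rates with quenched reactions, adding the coupling reagents once the light is off, to catch effects of illumination on the readout.

Then plot the measured parameters against pKa. With only a few analogs, report the interval where activity disappears.

Evidence for hidden activity is limited, and its proposed causes are unquantified, so some or all of your zeros may survive. Also, fluorination changes reduction potential along with acidity, and BLUF proteins without detectable radical intermediates can tolerate more acidic phenols. Test the homolog separately before applying any cutoff to it.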